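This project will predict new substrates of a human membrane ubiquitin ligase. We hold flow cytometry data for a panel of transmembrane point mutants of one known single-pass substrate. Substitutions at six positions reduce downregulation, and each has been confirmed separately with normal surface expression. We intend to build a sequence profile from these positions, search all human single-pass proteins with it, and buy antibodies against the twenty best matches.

The search is only useful if the profile describes residues the ligase needs. Even confirmed, conservative mutants can interfere from a helix that merely has to be permissive, and would then yield a meaningless ranking. The search will therefore wait for the decision in step 3.

1. We will substitute polyvaline of equal length for the complete hydrophobic segment, sparing the boundary anchors, juxtamembrane regions and cytoplasmic lysines. We will require comparable surface expression and treat failed assembly or export as uninformative.

2. Susceptibility will be 1 − (log P − log B)/(log M − log B), where P, M and B are geometric mean signals from cells with ligase, without ligase and without substrate. Wild type and a resistant tail truncation will serve as references.

3. If susceptibility is retained, we will drop the replaced positions from the profile, because their side chains are dispensable. A polyleucine scaffold will check native valines. If susceptibility is lost, especially while another ligase remains effective, we will pursue a transmembrane profile.

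4. In either case, we will mutate several residues on each side of the membrane, since the determinant may lie outside the helix.

5. We will assess helix positions with nonpolar and weakly polar substitutions. Candidates should be impaired by nearly all of these, with further effects three, four and seven residues away. Scattered hits that depend on the introduced residue will be excluded as probable interference.

6. If the plain helix is resistant, we will restore candidate residues to it. A single residue may recover only a small fraction of the response, so these measurements will be replicated before the profile is fixed.

How often point mutants mislead in this way is unknown, which is why we will test our own substrate. Until then, reports will say only that certain substitutions are incompatible with downregulation. No outcome will be presented as proof of direct contact.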